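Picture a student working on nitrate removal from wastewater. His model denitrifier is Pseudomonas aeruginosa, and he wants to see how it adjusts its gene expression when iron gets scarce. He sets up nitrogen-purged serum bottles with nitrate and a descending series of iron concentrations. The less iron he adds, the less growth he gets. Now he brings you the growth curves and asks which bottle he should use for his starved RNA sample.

You probably want the bottle that grew worst. But those curves tell you only that growth requires iron. On nitrate, cells deprived this way nearly stop, and their starvation signals, PrrF and pvdS, barely stir. Adjusting the iron dose is unlikely to fix that. We suspect, without proof, that they are too short of iron to respond.

So have him keep the iron in and add calprotectin, a protein that grabs Fe(II). Now the cells can grow, and both signals should climb by dozens of times or more. He needs replete medium with 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium to tighten the protein's grip. One bottle gets 10 µM calprotectin, and its partner gets buffer. He starts well-fed cells at OD600 0.05 and gives them about eight hours at 37°C without oxygen.

Not every lab sees this, so what should he check? He wants growth together with higher PrrF, feoB and phuR. He should also watch znuA and mntH2, because this protein takes zinc, manganese and nickel too.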